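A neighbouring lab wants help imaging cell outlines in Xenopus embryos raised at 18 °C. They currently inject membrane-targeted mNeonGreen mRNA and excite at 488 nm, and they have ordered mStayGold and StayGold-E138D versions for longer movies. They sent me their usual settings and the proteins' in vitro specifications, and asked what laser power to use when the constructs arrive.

I cannot get this number from the specifications. Signal depends on how much protein becomes fluorescent and survives in the animal. In day-old zebrafish with codon-optimised membrane constructs, mStayGold is only level with mNeonGreen, E138D is roughly half as bright, and mBaoJin also trails. There, even a guarded estimate from purified protein can understate the power twofold, and the payoff is resistance to bleaching.

That warns me against promising less light, but cooler frog embryos may rank the proteins differently. I need a measurement at their stage and temperature.

I will match tags and codon optimisation, then co-inject each green mRNA with equally tagged mScarlet3 at a fixed ratio and a dose suited to frogs. I will image three fields in each of about 20 embryos per construct under one configuration. After laser-off subtraction, I will compute green/red per embryo. Relative brightness B is the candidate's mean over mNeonGreen's, and below saturation I will recommend their usual power divided by B.

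Finally, I will confirm raw signal and compare bleaching in movies that start equally bright.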